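A worm embryologist would naturally assume that a DNA-unwinding enzyme missing from mitotic chromosomes, despite a block on its removal, never assembled. But enzyme that assembles without activating can also disappear by then, possibly through instability.

Likewise, an immunologist may call monkey cells unresponsive when little interferon stains inside them. If secretion was blocked late, however, a brief burst may already have escaped. Both readouts confuse "already over" with "never happened".

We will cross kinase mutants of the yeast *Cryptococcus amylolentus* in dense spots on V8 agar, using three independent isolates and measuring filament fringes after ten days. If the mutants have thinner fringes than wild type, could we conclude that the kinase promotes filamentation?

One endpoint stands for a whole process, so anything short-lived can escape notice.

| Case | Early event | Late readout |
|---|---|---|
| Worm | Enzyme assembly | Mitotic chromosomes |
| Monkey | Interferon burst | Stain after delayed block |
| Yeast | Possible head start | Day-ten fringe |

The conclusion could be backwards. In *C. neoformans*, losing a repressor can bring filaments by 8 hours but a thinner fringe later. The cause is unproven and laboratories' results are mixed, so test this suspicion in your species.

Spread diluted mixtures, matched for cell count, on thin V8 films. Start looking while wild type has few or no filaments, and follow the sparse interior. Later onset with fewer filaments there supports promotion, whereas earlier onset with more indicates repression.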